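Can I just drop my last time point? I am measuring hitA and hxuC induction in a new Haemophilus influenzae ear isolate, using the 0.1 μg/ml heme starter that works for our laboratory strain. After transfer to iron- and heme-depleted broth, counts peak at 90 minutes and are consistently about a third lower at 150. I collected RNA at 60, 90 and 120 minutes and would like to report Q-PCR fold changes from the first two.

Best answer: Curves like yours arise when a starter that suits one strain leaves another poorly prepared for starvation. The cells divide normally for a while, probably exhausting their heme reserves before plates reveal any trouble. RNA can already be too erratic for Q-PCR when counts peak. Dropping the last sample therefore rescues nothing, because the decline puts the earlier two in doubt as well.

Repeat the experiment after correcting the starter.

1. Grow starters for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and several heme concentrations, including 0.1 and 2 μg/ml. About 2 is the first choice to try for a sensitive isolate.
2. Wash once in phosphate-buffered saline with 0.1% gelatin. Inoculate about 2 × 10⁷ CFU/ml into broth with NAD and 150 μM deferoxamine, adding no heme.
3. Plate every 30 minutes until well beyond your final harvest, say to 180 minutes. Any reproducible fall is a warning about the preceding samples.
4. Compare total RNA and target transcript yields among independent cultures at all three harvests, including the earliest.
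5. Verify that hitA, tbp1 and hxuC rise severalfold or more and fall after you restore iron and heme, while ompP2 holds steady. Fold change is 2^(−ΔΔCt), with ΔCt equal to target Ct minus gyrA Ct, and ΔΔCt equal to depleted minus replete ΔCt.
6. Keep the lowest starter concentration that gives sustained viability, reproducible RNA and clear regulation.

The evidence on how early and how badly RNA fails is only qualitative. You cannot estimate Ct scatter from your curve, so step 4 is essential. If you compare this isolate with your laboratory strain, use a starter concentration that both tolerate, or strain differences will be confounded with starvation severity.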